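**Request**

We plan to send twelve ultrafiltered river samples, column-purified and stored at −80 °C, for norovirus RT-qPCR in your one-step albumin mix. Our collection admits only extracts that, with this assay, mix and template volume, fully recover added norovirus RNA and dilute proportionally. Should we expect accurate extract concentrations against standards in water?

**Reply**

Concentrates read against clean standards make us cautious, because accompanying substances can slow enzymes. In rapid Nanopore library preparation, for instance, extra extract reportedly worsens results by bringing extra elution buffer.

In river extracts, humic residues can lower counts despite albumin. T4 gene 32 protein at 25 ng/µL may then recover several cycles, though laboratories' mixed results mean that users must check it.

However, such residues would also suppress added RNA, and your admission rule excludes extracts that do so. Expect valid concentrations within ordinary assay precision. Send them as they are, and we will run the usual albumin mix with our normal standards and blanks.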